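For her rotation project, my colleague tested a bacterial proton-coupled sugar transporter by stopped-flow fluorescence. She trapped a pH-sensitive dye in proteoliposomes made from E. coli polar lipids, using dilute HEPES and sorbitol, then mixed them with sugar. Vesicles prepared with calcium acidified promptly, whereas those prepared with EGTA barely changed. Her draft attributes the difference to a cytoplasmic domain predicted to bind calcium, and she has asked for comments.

Redo the measurements with about 1.5 mM free Mg²⁺ in both conditions, and include a construct lacking the cytoplasmic domain. An optical readout needs intact vesicles just as a radiolabel assay does. These lipids include anionic species, and sorbitol provides no counter-charge. EGTA alone could therefore erase the signal, with calcium merely preserving the membrane.

Form the vesicles with 5 mM EGTA and about 3 mM MgCl₂, and keep magnesium in the column buffer and both syringes. Calculate total magnesium as free + total EGTA × free/(Kd + free), using the apparent Kd for your conditions. For the calcium arm, use about 6 mM CaCl₂ and 1.5 mM MgCl₂ with the same EGTA. Readjust the pH before mixing, since calcium releases protons from EGTA.

If the shortened protein responds similarly, the domain does not explain the effect. Attribute regulation to it only if the wild type responds while the deletion and a folded binding-site mutant do not. Destabilisation is an inference from work on one carrier, so check dye leakage in both buffers.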